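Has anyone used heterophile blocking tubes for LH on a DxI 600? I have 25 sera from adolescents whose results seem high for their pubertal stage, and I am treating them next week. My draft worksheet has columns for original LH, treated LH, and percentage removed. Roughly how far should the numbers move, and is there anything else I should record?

On Beckman's LH assay, those tubes can generate false increases, so "percentage removed" assumes the wrong direction. Most of your samples will probably shift only slightly, but several may read two to forty times higher. That estimate has limited support, so include several clean control sera.

Replace your last column with treated divided by original, inspect every ratio, and count those reaching 2. Have both portions measured on a Roche Cobas too. If Roche stays flat while Beckman climbs, suspect the tube and withhold the treated value. Keep investigating any mismatch between the untreated results.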